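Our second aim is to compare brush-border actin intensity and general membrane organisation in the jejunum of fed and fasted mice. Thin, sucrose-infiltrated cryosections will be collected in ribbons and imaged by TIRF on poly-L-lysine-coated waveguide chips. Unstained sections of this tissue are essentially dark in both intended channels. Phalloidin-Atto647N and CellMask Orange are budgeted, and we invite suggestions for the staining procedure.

Autofluorescence would be most reviewers' first objection, but the dark unstained sections answer it.

What remains open is whether the two labels will meet. A probe's good behaviour alone doesn't guarantee good behaviour in a mixture, and anything deposited on the support sits in the strongest part of an evanescent field. Deposits within your measured regions would be added to brush-border actin. The size of that inflation is unknown, so you cannot assume it cancels between diets.

Co-staining with phalloidin and CellMask does produce dense spots on these chips. Phalloidin by itself does not, and the Atto565 conjugate offers no escape, so the fault lies with the pair, for reasons still unexplained.

Please specify that neighbouring sections from each ribbon go on separate chips. After three 10-minute PBS washes at 37 °C, one should receive phalloidin at about 1:100 and the other CellMask at 1:2,000, for 15 minutes at room temperature. State that the waveguide beside each actin section will be checked for spots. Because CellMask adheres to the chip too, include a bleach through the waveguide, continued until the background is level, before every membrane recording.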